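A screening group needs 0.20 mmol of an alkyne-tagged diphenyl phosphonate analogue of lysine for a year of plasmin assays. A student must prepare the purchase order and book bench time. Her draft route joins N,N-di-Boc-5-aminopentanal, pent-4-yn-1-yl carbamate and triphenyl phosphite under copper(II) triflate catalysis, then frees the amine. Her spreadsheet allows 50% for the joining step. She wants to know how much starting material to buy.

**1. Can she budget on 50%?**

No. The di-Boc aldehyde condenses in 5% yield or less, perhaps through Lewis acid cleavage of one Boc. She should cost a route through 5-azidopentanal, which gives roughly 60–70%.

**2. Which operations belong in the schedule?**

She needs to treat 5-bromopentan-1-ol with aqueous sodium azide (80 °C, 18 hours), then oxidise with Dess-Martin periodinane (dichloromethane, 0 °C to room temperature, 4 hours). Condensation with copper(II) triflate in dichloromethane takes 16 hours, and reduction with polymer-supported triphenylphosphine in THF containing water takes about 72, both at room temperature. Inorganic azide must be washed from the first ether extract before dichloromethane, acid or copper is used. The potentially explosive intermediates require small batches, shielding and no distillation.

**3. How much bromo alcohol is needed?**

Divide the target amount by the product of all fractional yields. With placeholders of 0.80, 0.75, 0.60 and 0.50, that is 0.20/0.18, or about 1.1 mmol. The condensation estimate has little precedent and excludes reduction, so she should pilot every step and substitute her own values.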